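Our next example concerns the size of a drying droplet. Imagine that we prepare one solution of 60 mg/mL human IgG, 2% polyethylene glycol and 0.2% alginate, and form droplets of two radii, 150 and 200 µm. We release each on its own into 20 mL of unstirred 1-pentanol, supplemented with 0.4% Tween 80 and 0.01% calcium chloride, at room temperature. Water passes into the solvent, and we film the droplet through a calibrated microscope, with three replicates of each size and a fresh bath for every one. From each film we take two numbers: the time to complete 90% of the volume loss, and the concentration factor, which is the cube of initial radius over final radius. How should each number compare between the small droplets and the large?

A droplet dries as its water dissolves in the pentanol and diffuses away. In an unstirred bath, the rate of loss scales with radius, while the water to be removed scales with radius cubed, so drying time scales with radius squared. Shrinkage ends when the water activity inside matches that of the bath, which our droplets, at roughly 14 and 34 nL, barely change.

We might wonder whether calcium gels the alginate and interrupts this process. A gel may well form, but at 0.2% alginate it is an open network through which water moves almost freely. Its stiffness is at most of the order of kilopascals, whereas the osmotic pull of the solvent is megapascals or more, so it simply collapses as the protein concentrates.

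We therefore expect the large droplets to take about (200/150)², or 1.8, times as long to complete 90% of their volume loss. Because both sizes start with the same composition and dry to the same endpoint, their concentration factors should be essentially equal.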